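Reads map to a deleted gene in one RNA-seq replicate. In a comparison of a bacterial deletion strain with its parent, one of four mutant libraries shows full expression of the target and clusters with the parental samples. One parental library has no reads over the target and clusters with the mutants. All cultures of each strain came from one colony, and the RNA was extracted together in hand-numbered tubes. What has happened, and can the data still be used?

Two samples have almost certainly been swapped, probably in the hand-numbered tubes, although library preparation or the sample sheet could also be responsible. The reciprocal pattern is the giveaway. Contamination would tend to give intermediate expression, and would not remove the target reads from a parental library.

The data are very likely usable. First confirm each library's identity from its genotype, independently of the clustering. In a genome browser, the true mutant should lack coverage across the deleted region and, if the remaining locus is transcribed, have reads spanning the deletion junction or any replacement marker. The true parent should have normal coverage and neither of those. Strain-specific SNPs give further confirmation. Check the tube list and index assignments too, looking for adjacent or easily misread numbers.

If both genotypes are clean, relabel the two samples, leave the raw files untouched, and report the correction in your methods. Run the differential expression analysis with the corrected labels and again without those two libraries. The main effects should agree, with some loss of power in the smaller set.

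If either library looks mixed, or you can't establish its treatment or batch where that matters, drop the pair, as three replicates per strain is usually workable. Any leftover RNA can be checked by RT-qPCR for the target to show whether the swap preceded library preparation.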